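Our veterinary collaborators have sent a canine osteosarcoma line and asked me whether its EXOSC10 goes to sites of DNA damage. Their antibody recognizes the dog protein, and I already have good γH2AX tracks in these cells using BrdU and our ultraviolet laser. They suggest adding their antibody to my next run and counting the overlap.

Overlap alone could mislead me, since EXOSC10 packed into nucleoli makes genuine tracks easy to overlook. If undamaged cells show that pattern, I will disperse the protein with actinomycin D for an hour before using the laser, starting at 40 nM. The evidence is qualitative and from HeLa, so I will find the lowest concentration that shifts staining from nucleoli to nucleoplasm in this line. Only RNA polymerase I should be appreciably inhibited, as blocking polymerase II weakens recruitment. Continued nucleoplasmic ethynyl uridine incorporation will be my check.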